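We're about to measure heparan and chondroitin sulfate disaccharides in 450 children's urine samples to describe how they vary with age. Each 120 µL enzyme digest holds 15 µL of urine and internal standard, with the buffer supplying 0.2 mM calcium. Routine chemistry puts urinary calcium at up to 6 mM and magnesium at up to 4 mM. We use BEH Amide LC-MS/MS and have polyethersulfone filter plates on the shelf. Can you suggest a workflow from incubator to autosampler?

Build the workflow around an EDTA addition. Simply heating would stop digestion, but could leave you with the rapid decline in BEH Amide separation described for calcium-containing digests. Isomers would then contribute to each other's peaks.

1. As plates leave the incubator, give all wells 6.3 µL of 50 mM EDTA, making 2.5 mM. Your highest calcium is 0.2 + 6 × 15/120 = 0.95 mM, and magnesium adds 0.5 mM, so EDTA stays ahead.
2. Heat the sealed plates to 95 °C for 10 minutes, then spin for 5 minutes at around 3,400 × g.
3. Filter the supernatants on 30 kDa regenerated cellulose. Leave your polyethersulfone plates on the shelf, because they, like polypropylene, risk PEG-like contamination.
4. Dilute twofold with acetonitrile in glass inserts, and condition the column with processed urine pool.

Support for the column effect is anecdotal and the procedure is qualified only for cerebrospinal fluid, so validate it in urine and reinject that pool to follow resolution. Should EDTA noticeably depress your signals, send its elution window to waste.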